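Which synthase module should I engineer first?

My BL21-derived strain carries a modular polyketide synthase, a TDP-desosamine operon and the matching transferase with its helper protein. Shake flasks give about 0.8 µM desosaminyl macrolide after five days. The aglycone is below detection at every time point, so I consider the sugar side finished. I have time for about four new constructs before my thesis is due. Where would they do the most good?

Probably in the host's sugar metabolism. Removing pathways that compete for the TDP-sugar precursor can raise titre more than tenfold even when no aglycone is left over. Your reasoning assumes that polyketide output stayed constant when the sugar genes went in, but it can collapse.

Check with a matched strain lacking those genes. In molar units, R = (glycoside + residual aglycone) / control aglycone. Calibrate the compounds separately and check recovery, because desosamine alters ionization and extraction. If your control gave 16 µM, R would be 0.05, suggesting roughly twentyfold headroom without promising it.

With R that low, spend your constructs in this order:

1. Knock out rmlC, wecDE and vioAB, leaving rmlA and rmlB intact. This matters most.
2. Test additional sugar operon copies in the knockout.
3. Tune an editing thioesterase or restore any replaced docking domains, expecting less than twofold from each.

Compare glycoside titre with the parent's in biological triplicate, adding 1:10 and 1:100 dilutions, and update R. The evidence covers one pathway and host lineage, so your gain could differ.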